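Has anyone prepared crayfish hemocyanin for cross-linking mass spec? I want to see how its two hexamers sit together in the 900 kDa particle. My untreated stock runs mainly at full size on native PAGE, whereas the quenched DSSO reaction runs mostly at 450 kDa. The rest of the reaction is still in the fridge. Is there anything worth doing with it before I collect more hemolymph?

Put the reaction over a size-exclusion column and compare it with your stock, matching the concentration and using the same physiological buffer. The resin must separate 900 kDa from half and double that mass.

Matching elution means you can collect the peak and digest it. With additional peaks, take just the clearly resolved intact material, and give up only if there isn't enough.

Your gel cannot settle this, because DSSO-modified assemblies can hold together in solution yet break during electrophoresis. Evidence across proteins is thin, so let the column tell you whether yours does.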